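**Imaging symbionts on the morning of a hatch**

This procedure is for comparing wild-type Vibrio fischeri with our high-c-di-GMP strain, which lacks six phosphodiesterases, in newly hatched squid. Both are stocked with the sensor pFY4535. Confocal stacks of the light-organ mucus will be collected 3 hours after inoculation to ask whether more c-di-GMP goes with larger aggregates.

1. Inoculate separate hatchlings, at the same dose, with each strain carrying only constitutive GFP on pVSV102. The high strain aggregates with this label but forms small, diffuse groups with pFY4535.
2. Take areas and counts from the GFP animals, zeros included, because sensor images would understate that strain's aggregation.
3. Interpret wild type's sensor signal if its aggregates match its GFP reference, so that the reading describes normal aggregates.
4. Withhold the high strain's host c-di-GMP value, since its abnormal groups may be unrepresentative.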